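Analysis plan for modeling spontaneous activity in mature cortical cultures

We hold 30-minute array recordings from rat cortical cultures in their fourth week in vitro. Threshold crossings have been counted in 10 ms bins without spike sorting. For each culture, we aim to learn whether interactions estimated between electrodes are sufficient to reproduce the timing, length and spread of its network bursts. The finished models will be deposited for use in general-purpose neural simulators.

**Model.** We will fit a coupled generalized linear model with mean count λ = λmax/(1 + exp(−H))^γ, estimating both λmax and γ. H combines bias and filtered spikes, with adaptation subtracted. Exponential alternatives tend not to burst.

Adaptation will replace self-history filters and follow c ← c(1 − dt/τ) + S·dt/τ for spike count S. Electrodes will share about five fitted timescales and gains.

The likelihood will be negative binomial. Its shape r will be fixed at five times the median electrode's mean count, after checking that this falls between quiet and burst levels.

**Validation.** Acceptance will depend on freely generated burst durations, sizes, intervals and activation order, measured with the detector used on the recordings. Next-bin accuracy is insufficient because models incapable of bursting can achieve it.

**Principal comparison.** The excess variance, λ²/r, arises chiefly during bursts. Saturation limits the effect of upward fluctuations, while consecutive empty bins can interrupt self-sustained firing. Our working explanation is therefore that this noise mainly terminates bursts, even alongside adaptation.

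A single "Poisson control" would confuse a change of sampler with a change of couplings, so we will run two. The first will retain all fitted parameters and change only the sampler. We expect frequent, extended bursts because the active state becomes more stable. The second will be re-estimated under a Poisson likelihood. We expect very few bursts because its couplings may no longer maintain that state.

These expectations rest on narrow, qualitative evidence, so we will measure burst rate and duration separately for every version. Lengthening should be slight if burst means remain far below r or adaptation alone stops the activity. We will make no claims about stimulated networks.

**Deposit.** Each model will specify its exact sampler, Poisson(gλ), with g drawn independently from Gamma(shape r, scale 1/r) for each electrode and bin. For platforms that cannot implement this, we will supply the measured differences between samplers.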